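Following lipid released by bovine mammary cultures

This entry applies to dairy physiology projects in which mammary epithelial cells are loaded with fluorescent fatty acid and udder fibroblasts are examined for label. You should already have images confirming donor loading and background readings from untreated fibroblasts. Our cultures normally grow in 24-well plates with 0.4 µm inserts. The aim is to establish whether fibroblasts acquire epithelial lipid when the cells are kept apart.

Always accompany inserts with unfiltered conditioned medium. Mammary cells can release fat droplets wider than the pores, so inserts alone may miss real transfer.

1. Wash the labeled donors and save the last wash. Applying it to spare fibroblasts shows how much signal comes from leftover probe.
2. Give the donors about 24 hours in dye-free medium, so that carriers of every size can accumulate.
3. Centrifuge the harvest for five minutes at 300 × g, and inspect it under the microscope. Any remaining donor cells would reintroduce contact.
4. Keep the creamy surface layer with the supernatant. Do not freeze it, spin it harder, or sterilize it through 0.22 or 0.45 µm filters. This step matters most, because those treatments can remove or damage the carriers you are trying to recover.
5. Add about 500 µL to each fibroblast well, and start inserts with the same donor-to-recipient ratio to keep the comparison fair.
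6. Treat further wells with the same harvest passed through a 0.4 µm filter. This separates the effect of a membrane from differences in dose and timing. Filter albumin-bound probe separately, since label can also be lost by sticking.
7. Image at 6 and 24 hours, continuing if signal is still developing. Take confocal stacks to distinguish internal lipid from surface deposits.
8. Subtract background and report 1 − (filtered signal / unfiltered signal) as the estimated share of transfer removed by filtration.

When medium and inserts both label the fibroblasts, record contact-independent transfer with at least some small carriers. A controlled positive insert result remains valid. When only unfiltered medium labels them, record contact-independent transfer with large carriers suspected. When neither does, test direct co-culture before proposing that contact is needed.

This precaution rests on qualitative evidence from a different cell pairing, without measured carrier sizes. Isolate and image the particles before calling them milk fat globules.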